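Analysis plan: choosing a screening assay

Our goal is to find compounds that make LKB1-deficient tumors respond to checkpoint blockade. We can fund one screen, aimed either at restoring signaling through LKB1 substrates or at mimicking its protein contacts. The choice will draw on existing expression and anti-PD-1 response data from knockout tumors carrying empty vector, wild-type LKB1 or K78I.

Add an expression-matched D194A group before choosing the screen. K78I reportedly retains around 10% activity and can restore transcription and drug sensitivity without suppressing growth, so its rescue could wrongly steer us toward protein contacts. D194A is inactive and transcriptionally resembles the knockout. Its effect on treatment response is less established, so we will measure that directly. If only K78I restores response, and D194A localizes and binds partners normally, we will screen for substrate signaling, where modest activation may suffice. If both restore it, we will pursue protein contacts.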